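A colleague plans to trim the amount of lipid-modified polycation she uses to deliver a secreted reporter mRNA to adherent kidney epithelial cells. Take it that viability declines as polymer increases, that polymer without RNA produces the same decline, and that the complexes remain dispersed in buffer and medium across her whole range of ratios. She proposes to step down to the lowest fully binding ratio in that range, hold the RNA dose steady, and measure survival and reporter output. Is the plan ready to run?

The plan is sound. Cutting this kind of carrier deserves a second look when the lower ratio forms aggregates. C14-PEI does so at mass ratio 4 in pH 7.4 buffer, producing micron-sized material even though encapsulation and charge look normal. In adherent lung cancer lines, that preparation gives stronger expression and poorer survival than one containing twice the polymer, and the first remedy is to raise the ratio.

Her complexes, however, remain dispersed throughout the range, including at the ratio she wants to use and in the medium the cells will see. There is no aggregation to correct. The toxicity follows the amount of polymer, and the polymer reproduces it without any RNA. Adding more would only increase the harm, and acidic mixing has nothing to fix here.

She should reduce the polymer as proposed, keep the RNA dose fixed, and read viability and secreted reporter against her usual controls. She can then adopt the lowest fully binding ratio that the cells tolerate and that supplies enough reporter.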